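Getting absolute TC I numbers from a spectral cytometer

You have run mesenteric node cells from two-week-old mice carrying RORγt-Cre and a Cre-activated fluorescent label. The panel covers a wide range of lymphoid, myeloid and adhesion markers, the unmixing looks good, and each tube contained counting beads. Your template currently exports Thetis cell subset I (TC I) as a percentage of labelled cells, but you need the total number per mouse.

TC I express very little RORγt, so labels that depend on it mark only part of the population. At this age and site, a direct reporter misses nearly half, and Cre fate mapping leaves most of those same cells unmarked. Converting your percentage into a number would therefore give an undercount. Better unmixing cannot reveal a label that was never switched on, and RORγt antibody is unlikely to help with so little protein.

Rebuild the template as follows.

1. Return to all live CD45+ singlets, both labelled and unlabelled. This is the essential change.
2. Discard Siglec-F-high cells and anything bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C.
3. Discard CXCR6+ cells to exclude lymphoid tissue inducer cells.
4. Draw an MHCII-high gate, overlaying the labelled TC I to guide its position.
5. Within it, draw an NCAM1+ gate against a fluorescence-minus-one control. This separates TC I from conventional dendritic cells, and every event inside counts. If NCAM1 was not in your panel, stain new samples. CD11c is too variable to replace it, PRDM16 is low or absent, and AIRE is shared with TC III.
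6. Compute the total as final events × (beads added ÷ beads acquired) ÷ proportion of the sample stained.
7. View the fate label last, with a label-free mouse defining background. Record the total and the labelled and unlabelled shares for each animal.

If virtually every cell is labelled, search the hierarchy for a surviving label gate. Do not apply a fixed multiplier to old counts, since labelling may vary independently of cell number.

The size of the shortfall is known only for one reporter at one age and site, so measure it in your own line. AIRE staining supports the identity of unlabelled cells, and sorting them for sequencing is a firmer test. Revalidate for other ages, other tissues or inflammation.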